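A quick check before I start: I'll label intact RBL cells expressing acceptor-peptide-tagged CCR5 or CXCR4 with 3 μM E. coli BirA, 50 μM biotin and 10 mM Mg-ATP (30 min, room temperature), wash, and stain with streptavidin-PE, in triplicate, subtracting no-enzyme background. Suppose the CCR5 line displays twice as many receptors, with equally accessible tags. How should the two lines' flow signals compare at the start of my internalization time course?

The cytometer will see phycoerythrin held on the cells by streptavidin, so I ask what besides tagged receptor could hold it there. If BirA biotinylated other surface proteins, both lines would gain a signal that the no-enzyme control would miss. A shared background equal to the CXCR4 signal would compress a twofold ratio to 1.5. But wild-type E. coli BirA is highly selective for its acceptor sequence and retains its reactive intermediate, unlike the promiscuous mutants used for proximity labelling. I would expect untagged RBL cells given the full reaction to look essentially like no-enzyme cells.

Endogenous biotinylated carboxylases could also bind streptavidin, but they are inside the cell. They would matter if many cells became leaky, which is worth considering with ATP on a mast cell line. Magnesium complexes most of the ATP, however, and a viability gate excludes leaky cells, while subtraction removes autofluorescence and ordinary sticking.

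Could incomplete labelling hide the difference? At typical cell densities, 3 μM enzyme and 50 μM biotin greatly exceed the receptor concentration. Equally accessible tags should therefore be labelled to the same fraction, even if the reaction is unfinished. With free biotin washed away and streptavidin-PE in excess, staining should remain proportional.

I expect the CCR5 line to give about twice the background-subtracted fluorescence of the CXCR4 line, on a linear scale with identical settings. Normalizing each line to its own starting signal will then allow their internalization to be compared.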